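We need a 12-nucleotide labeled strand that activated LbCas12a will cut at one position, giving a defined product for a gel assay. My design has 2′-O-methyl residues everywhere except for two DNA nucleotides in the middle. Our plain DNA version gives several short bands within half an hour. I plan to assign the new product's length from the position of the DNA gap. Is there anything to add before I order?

Assigning the length from the gap could mislabel your product, because the flanks can be cut too. Activated LbCas12a cleaves even fully 2′-O-methyl or phosphorothioate strands.

Use locked nucleic acid (LNA) instead. At every position it gives complete protection, whereas three LNAs in a 12-nucleotide strand can favor one cut. The enzyme appears to trim from the 3′ end, and moving one LNA by a position can shift the product by a nucleotide.

Order several three-LNA placements around your intended site, plus a fully LNA uncut control. Incubate each at 500 nM with 50 nM enzyme, 50 nM guide and 20 nM target at 37 °C. Sample early and late, since the first product may be trimmed further. Stop aliquots at 65 °C for 10 minutes, then run a 20 percent polyacrylamide, 8 M urea gel with an LNA-containing ladder. Choose the design and time that give one dominant band of the right size.

Evidence is limited and experience elsewhere is mixed, so confirm the pattern in your own conditions.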